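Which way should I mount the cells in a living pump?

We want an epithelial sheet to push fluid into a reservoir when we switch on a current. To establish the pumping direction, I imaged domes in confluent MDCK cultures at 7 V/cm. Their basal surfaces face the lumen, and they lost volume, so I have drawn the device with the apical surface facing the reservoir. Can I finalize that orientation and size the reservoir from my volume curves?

Hold the design, because those curves may have the wrong sign. A DC field makes the monolayer crawl (electrotaxis), which probably breaks the seal at each dome's rim. Domes that deflate in a moving sheet inflate in a stalled one.

Find the dose of the PI3K inhibitor LY294002 that stops flat monolayers at 7 V/cm. Start near 25 µM, since 50 µM can reverse migration. Remove silicone stencils, preincubate for an hour and keep that dose in the perfusate. Run field and sham, each with and without drug.

Most importantly, measure cell velocity around every dome. Set a cutoff from sham motion before looking at volumes, and infer transport only from domes below it. Compare their baseline-normalized volumes with drug-treated shams.

Expect filling. Cysts, whose apical surfaces face inward, also fill, so flow appears to enter the lumen whichever surface lines it. That is provisional, and the inhibitor may itself alter transport, so you get a direction but no rate for sizing a reservoir. Measure flow in a prototype with each orientation before committing.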